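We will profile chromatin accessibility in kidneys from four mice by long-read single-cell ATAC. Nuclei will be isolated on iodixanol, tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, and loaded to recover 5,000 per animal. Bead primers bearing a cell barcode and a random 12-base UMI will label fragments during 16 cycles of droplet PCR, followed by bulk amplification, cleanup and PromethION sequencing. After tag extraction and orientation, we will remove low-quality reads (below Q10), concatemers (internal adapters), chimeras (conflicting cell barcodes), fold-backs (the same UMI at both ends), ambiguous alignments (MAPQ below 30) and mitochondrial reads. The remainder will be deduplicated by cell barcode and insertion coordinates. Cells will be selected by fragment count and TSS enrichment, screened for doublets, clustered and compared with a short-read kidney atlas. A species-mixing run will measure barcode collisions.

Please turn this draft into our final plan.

The filter I would question is the one defining fold-backs by the same UMI at both ends. It assumes that a genuine fragment always receives its two UMIs independently. A chance match between random 12-base sequences is negligible, but this chemistry offers another route to a match.

With only the Read 1 adapter on Tn5, each strand has complementary ends. After a bead primer has added its barcode and UMI to one end, the strand can close into a panhandle, allowing its 3′ end to extend and copy those same tags. The result is a perfectly good genomic insert with matching UMIs. This self-annealing competes with bead primers for the adapter. Abundant primer favours fresh UMIs, while scarce primer or short inserts favour closure, and 16 cycles give repeated opportunities for both. I cannot predict the surviving proportion, but the filter risks discarding a substantial, length-biased share of real fragments. With only two copies of most loci per nucleus, any fragment lost entirely is costly.

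UMI replacement during PCR would inflate counts if you deduplicated on UMIs, but your use of barcode and coordinates avoids that. The conflicting-barcode filter is reasonable because both ends are labelled in one droplet. Kidney's heavy mitochondrial load is addressed by the gradient and read filter, and species mixing covers collisions. However, neither that run nor agreement with the atlas would reliably expose the loss of valid reads.

For the final plan, replace the UMI rule with a structural definition: remove a read as a fold-back when its insert aligns to the same locus twice in opposite orientations. Retain reads with matching UMIs when the insert aligns once, continuously, and passes the other filters. The bench protocol and remaining analysis can stand as drafted.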